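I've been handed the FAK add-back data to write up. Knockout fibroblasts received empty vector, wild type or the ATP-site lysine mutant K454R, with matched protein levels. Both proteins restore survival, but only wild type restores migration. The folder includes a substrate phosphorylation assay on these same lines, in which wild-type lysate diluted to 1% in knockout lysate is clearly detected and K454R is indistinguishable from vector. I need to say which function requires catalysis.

Could leftover activity explain the survival? That happens with partly active alleles such as LKB1 K78I, which keeps about 10% activity and can restore transcription and anti-PD-1 response without slowing tumors. There I would need inactive D194A. Here, though, our mutant reads as background in an assay that detects 1%, so I already have my inactive control.

I'll calculate (mutant − vector)/(wild type − vector) for each phenotype and read it as usual. The data support kinase-independent survival and point to kinase-dependent migration, and I'll write that.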